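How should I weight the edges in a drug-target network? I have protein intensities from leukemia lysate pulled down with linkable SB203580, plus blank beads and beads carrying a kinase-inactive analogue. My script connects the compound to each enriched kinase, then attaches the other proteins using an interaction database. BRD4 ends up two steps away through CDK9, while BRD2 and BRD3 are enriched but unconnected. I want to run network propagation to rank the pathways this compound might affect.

Give BRD2, BRD3 and BRD4 their own provisional edges to the compound before tuning any weights. Annotate each as "putative direct binder, probably through its bromodomains; indirect capture not excluded." Your script assumes only kinases touch the ligand, so it would credit any BET-related signal to CDK9 or lose it altogether.

Chemically unrelated kinase ligands enrich this trio, including yours and VI16743. Kinase inhibitors can sit in acetyl-lysine pockets without resembling a familiar acetyl-lysine mimic, and recovering CDK9 does not show that it carried anything along. Here is how to settle the edges.

1. Record the strength of the prior evidence. For your ligand it is enrichment only. For LY294002, competition and mutagenesis also support direct binding.

2. Take the two unconnected nodes seriously. BRD2 and BRD3 lack BRD4's C-terminal motif for recruiting CDK9-cyclin T, so their enrichment points toward the shared bromodomains. Your current wiring would suit a dataset where BRD4 came with CDK9 and cyclin T while those two were detected in lysate but unenriched.

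3. Calculate enrichment against the blank beads. The inactive analogue may bind bromodomains too, making it unsafe to subtract.

4. Titrate free compound, a BET bromodomain inhibitor, and a selective CDK9 inhibitor or MgATP in separate pulldowns. Keep a direct edge when the BET inhibitor displaces the protein and removing CDK9 does not. Reroute it if the protein tracks CDK9 under kinase-selective competition. Free compound cannot decide this, because it removes whole complexes.

5. For affinity weights, run a second pulldown on the vehicle flow-through. Multiply each protein's free-compound EC50 by its second-to-first intensity ratio to get a depletion-corrected apparent Kd.

6. Test the pockets using BRD4 Y97A (first bromodomain) and Y390A (second). Beads that engage both can make a single-domain competitor appear far weaker than it is.

Until then, propagate with and without the provisional edges and flag the pathways whose ranks depend on them.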